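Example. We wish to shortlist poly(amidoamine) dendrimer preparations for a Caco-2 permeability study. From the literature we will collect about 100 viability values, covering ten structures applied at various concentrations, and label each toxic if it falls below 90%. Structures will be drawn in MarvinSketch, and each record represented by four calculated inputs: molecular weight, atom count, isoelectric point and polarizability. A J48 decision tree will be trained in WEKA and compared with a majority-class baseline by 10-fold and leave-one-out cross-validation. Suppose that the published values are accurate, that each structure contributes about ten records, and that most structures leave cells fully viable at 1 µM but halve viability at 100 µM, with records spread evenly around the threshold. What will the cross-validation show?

Let's start with a Caco-2 cell. At 1 µM, a few dendrimer molecules bind its membrane, and it copes with the damage as it occurs. At 100 µM, binding outpaces repair, the membrane leaks, and within hours the cell may be dead. The assay records that difference faithfully, so one structure earns both labels, depending on dose.

Now we look at what the tree receives. Molecular weight, atom count, isoelectric point and polarizability are the same at both doses. Our 100 records collapse onto ten input points, each carrying roughly five toxic and five non-toxic labels. Could differences between structures rescue us? They would if several were nearly always toxic or nearly always harmless, but most of ours straddle the threshold evenly.

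We might also worry that having the same structure in training and test folds flatters the model. Here, recognising a structure tells us almost nothing. In fact, holding out a toxic record tips its remaining siblings towards non-toxic, encouraging the wrong prediction. The baseline suffers similarly: with an exact 50:50 split, leave-one-out makes it wrong every time.

So we should expect roughly 50% accuracy in 10-fold validation, with no useful gain over baseline and a tree probably pruned to one or a few leaves. Leave-one-out may fall well below chance. This would not show that structure is irrelevant to toxicity. We need to add log concentration as an input, hold out whole structures, compare against a concentration-only model, and shortlist at the dose planned for the permeability study.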